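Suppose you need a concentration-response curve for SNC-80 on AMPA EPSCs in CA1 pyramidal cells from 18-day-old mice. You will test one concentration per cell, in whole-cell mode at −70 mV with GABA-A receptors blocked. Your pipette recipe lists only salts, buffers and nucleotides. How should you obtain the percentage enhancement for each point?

A curve made with that recipe could look falsely flat. Enhancement is 100 × (D/B − 1), where B is baseline amplitude and D is amplitude in drug. As spermine washes out, B rises and the drug response is lost. Thus D roughly equals B, and the formula returns about zero.

A useful ratio therefore requires replacing spermine. Put 100 µM in the pipette, and confirm that B holds steady from break-in. Labs' results differ, so first compare 1 µM SNC-80 with and without spermine under blockade. If enhancement appears with spermine, build the curve with that internal.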